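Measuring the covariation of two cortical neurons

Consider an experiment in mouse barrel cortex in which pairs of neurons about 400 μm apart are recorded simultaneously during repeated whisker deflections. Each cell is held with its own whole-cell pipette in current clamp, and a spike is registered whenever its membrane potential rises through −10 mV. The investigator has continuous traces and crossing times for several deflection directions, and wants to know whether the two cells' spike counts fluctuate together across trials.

Before correlating threshold crossings, consider what could have produced them. On extracellular arrays, spikes are often only a few times larger than the background. Voltage shared among electrodes can then cause simultaneous false detections, and the channels should be whitened before thresholding. Here, however, each pipette measures the membrane potential of one cell. Action potentials rise by many tens of millivolts, whereas extracellular background in the spike band is typically tens of microvolts. It cannot create these crossings, so the standard analysis applies directly.

First, review recording quality. Exclude periods in which the resting potential, access resistance or spike height deteriorated, using criteria chosen in advance. Confirm that every action potential is registered once.

Second, count each cell's spikes in a fixed window after the deflection. Use the same window for every pair and report its length, because the correlation depends on the timescale of counting.

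Third, remove the effect of the stimulus. For each cell and direction, convert counts to z = (n − m)/s, where m and s are the mean and standard deviation for that direction. Omit directions in which either cell's count never varies. Without this step, similar tuning would be mistaken for shared variability.

Fourth, plot the standardized counts in recording order. Gradual changes in both cells can raise the correlation, so restrict the analysis to a stable period or remove the trend.

Fifth, calculate the Pearson correlation between the two series of standardized counts. Estimate its uncertainty by resampling trials within directions, keeping the two cells' responses together. To test against independence, repeatedly shuffle one cell's trials within each direction and compare the observed value with the resulting distribution.

Finally, summarize across pairs, allowing for pairs that came from the same animal. Report firing rates as well, since sparse firing tends to yield small count correlations even when cells share substantial input. The result can be read as covariation in the neurons' own firing.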